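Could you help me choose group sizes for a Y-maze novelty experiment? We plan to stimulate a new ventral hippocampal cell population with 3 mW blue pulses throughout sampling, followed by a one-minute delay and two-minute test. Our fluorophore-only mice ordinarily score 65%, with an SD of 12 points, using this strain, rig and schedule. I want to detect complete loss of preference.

Most people would ask about heating, but that should be negligible with pulses at 3 mW.

What caught my eye is that your baseline comes from animals receiving a sham treatment. A sham that lowers the score by itself leaves less for the real treatment to remove. In this maze, light during the delay and test can take opsin-free mice down to chance, probably through distraction, making a borrowed 65% far too hopeful.

That requires light after sampling, however, and yours is off before the delay starts. Your baseline also comes from the very schedule you will use, so calculate from it as usual. Complete loss means a difference of 65 − 50 = 15 points. For 80% power at a two-sided 5% level, 16 × 12²/15² rounds up to 11 mice per group.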